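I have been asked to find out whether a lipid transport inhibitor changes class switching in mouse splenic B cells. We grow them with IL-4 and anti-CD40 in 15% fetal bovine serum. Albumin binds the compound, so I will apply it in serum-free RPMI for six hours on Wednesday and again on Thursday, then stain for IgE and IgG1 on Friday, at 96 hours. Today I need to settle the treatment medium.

Ordinarily I would just carry over the stimuli and 2-mercaptoethanol, but that leaves out the serum glucocorticoids that support IgE switching. Two six-hour gaps are enough to lower IgE, even with vehicle alone, while IgG1 barely moves and would give me no warning.

I will therefore add 100 ng/mL corticosterone to both inhibitor and vehicle wells during each gap. It restores IgE switching without adding protein to bind my compound. Since that dose is not optimized, I will check that supplemented vehicle wells match equally washed cells kept in serum.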